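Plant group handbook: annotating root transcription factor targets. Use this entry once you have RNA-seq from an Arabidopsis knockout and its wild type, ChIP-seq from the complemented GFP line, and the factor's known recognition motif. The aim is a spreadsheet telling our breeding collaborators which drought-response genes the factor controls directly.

Marking every peakless gene "indirect" risks discarding real targets, because ChIP can miss many occupied sites.

1. Check recovery of independently verified targets, since plant miss rates are uncertain.
2. Retain responsive genes with motifs near either side of the start site as candidates, because binding there may escape detection.
3. Search another strong ChIP dataset, since it may recover many. Keep double negatives, because both assays can fail alike.
4. Test candidates by motif mutation or, where motifs contain adjacent pyrimidines, UV damage footprinting, because neither needs crosslinking or antibodies.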